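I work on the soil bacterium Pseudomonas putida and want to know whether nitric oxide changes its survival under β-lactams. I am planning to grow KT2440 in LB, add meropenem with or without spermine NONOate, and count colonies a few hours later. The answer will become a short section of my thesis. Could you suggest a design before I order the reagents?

Build the design around two media, LB and a minimal glucose medium that supports your strain. For one strain each of E. coli and Salmonella, 750 µM of your donor gives little protection against imipenem in rich broth but protects most cells in minimal medium. That does not establish the same for P. putida or meropenem, but it is good reason to distrust an LB-only negative.

Start by finding a meropenem concentration that kills log-phase cells in both media and a donor dose that does not kill alone. Try 750 µM and work downward, as species differ in sensitivity.

Then run untreated, donor, antibiotic and combined tubes in each medium, using cells grown in it. Try 50 µM CCCP with and without antibiotic in LB, though this protection control needs validating in your organism. Plate before dosing and at 2.5 hours, and compare surviving fractions within each medium.

If the donor helps in neither, confirm that NO was delivered. Order enough for both media, and write the thesis conclusion medium by medium.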